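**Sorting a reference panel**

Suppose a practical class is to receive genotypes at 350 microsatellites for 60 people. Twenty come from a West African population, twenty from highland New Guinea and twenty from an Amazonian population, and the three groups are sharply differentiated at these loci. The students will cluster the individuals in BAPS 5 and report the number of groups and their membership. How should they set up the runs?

A modest maximum number of clusters, K, makes BAPS 5 miss clusters in large, worldwide human microsatellite datasets. Those call for a benchmark score from clustering whole sites, followed by a search started from that partition or given a very high K. This panel spans continents, but it is small and holds three well-separated groups of equal size, so the ordinary procedure is right. Set K to about 10, run a few replicates, and report the partition with the highest log marginal likelihood.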